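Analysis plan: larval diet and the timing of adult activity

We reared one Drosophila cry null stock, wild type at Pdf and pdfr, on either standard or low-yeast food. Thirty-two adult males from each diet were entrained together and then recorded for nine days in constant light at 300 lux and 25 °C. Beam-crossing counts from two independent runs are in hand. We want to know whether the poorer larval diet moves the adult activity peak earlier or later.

We will compare the diets directly at the intensity already recorded. A single intensity becomes misleading when flies lack both CRY and PDF signaling, because their phase in constant light varies with brightness enough to turn an apparent delay into an advance. Both of our groups retain PDF and its receptor, and flies missing only CRY barely change phase between about 30 and 1,000 lux. An intensity series is therefore unnecessary.

For each fly, we will fit a cosine to the second day of constant light and express its peak in hours after projected lights-on. We will calculate a circular mean for each diet, subtract standard from low-yeast, and wrap the result as ((difference + 12) mod 24) − 12. Positive values will indicate a later peak. Confidence intervals will come from bootstrapping flies within each diet and run.

We will show the runs separately and report rhythmicity and period, since unequal periods contribute to phase differences. A consistent result will be reported as an effect of diet on peak time under the stated conditions.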